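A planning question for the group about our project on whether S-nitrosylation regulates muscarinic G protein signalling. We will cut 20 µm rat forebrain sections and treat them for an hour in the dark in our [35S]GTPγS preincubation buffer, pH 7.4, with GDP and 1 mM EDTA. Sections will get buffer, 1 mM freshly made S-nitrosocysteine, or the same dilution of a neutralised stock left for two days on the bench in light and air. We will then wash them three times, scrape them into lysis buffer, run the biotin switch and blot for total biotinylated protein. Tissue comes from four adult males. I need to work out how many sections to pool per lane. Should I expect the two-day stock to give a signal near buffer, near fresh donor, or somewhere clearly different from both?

The answer depends on whether the aged stock still contains a nitrosating agent, and whether its breakdown products could generate a signal by another route.

S-nitrosocysteine is among the least stable of the common nitrosothiols. At neutral pH, light and trace metals typically decompose it over minutes to hours. EDTA and darkness will protect the fresh donor during treatment, but the EDTA is in the incubation buffer and cannot restore what the stock lost on the bench. After two days, little donor should remain, and the main products should be cystine and nitrite, with some nitrate.

Nitrite could nitrosate thiols if acidified, but the stock is neutralised and the sections are treated at pH 7.4. Tissue haem proteins can reduce some nitrite to nitric oxide, although this is inefficient in aerated buffer. Three washes should also remove most of it before lysis, leaving little to react during processing. Cystine could form mixed disulphides with protein thiols, which would escape blocking. However, ascorbate reduces disulphides poorly under standard biotin switch conditions, so these should contribute little label. Such oxidation might affect receptor signalling, but that is a different measurement from this blot.

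Endogenous nitrosothiols, naturally biotinylated carboxylases and incomplete blocking will all give some background, but they should do so in the buffer lanes too. Fresh donor at 1 mM, by contrast, should transfer nitroso groups to many proteins in a thin section and give a strong ladder of bands. Nothing in the stated conditions supports a comparable or distinctly intermediate signal from the aged stock.

The two-day stock should therefore read near buffer and well below fresh donor, and confidence in that forecast is high. Pool the same number of sections for every condition, keeping the four animals separate and loading equal protein, with the amount set by what makes the faint buffer lane measurable. Since section area and protein recovery are not given, measure the yield from a few spare sections before fixing that number.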